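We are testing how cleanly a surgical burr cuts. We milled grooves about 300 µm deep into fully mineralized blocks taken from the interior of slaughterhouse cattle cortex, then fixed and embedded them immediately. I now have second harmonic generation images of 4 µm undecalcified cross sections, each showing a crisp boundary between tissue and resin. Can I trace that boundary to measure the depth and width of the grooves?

Trace the edge where the signal falls to the resin background, using one threshold rule throughout. That edge misleads at forming bone surfaces, where deep unmineralized osteoid can shine more brightly than mature bone and locating the mineral requires a map of the same section. Your grooves were cut into fully mineralized bone after death, so no osteoid could have formed on their walls. The signal boundary is therefore the bone boundary. Calibrate the pixel size, measure depth from the uncut surface, and measure width at a fixed depth in every groove.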